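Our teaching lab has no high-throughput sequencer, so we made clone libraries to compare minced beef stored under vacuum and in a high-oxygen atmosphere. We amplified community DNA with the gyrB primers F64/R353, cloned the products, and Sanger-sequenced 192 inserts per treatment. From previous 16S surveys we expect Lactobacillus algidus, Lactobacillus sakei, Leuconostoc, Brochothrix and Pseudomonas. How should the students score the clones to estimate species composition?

Have them score every insert that is either gyrB or its paralogue parE. These primers amplify both genes in Firmicutes, and the mixture is created during PCR, so it carries through to a clone library.

It will be tempting to reject parE inserts as wrong products. However, they should make up about four fifths of the clones from L. algidus and Brochothrix, and 60–90% of those from Leuconostoc. The share is only about 30% for L. sakei, and Pseudomonas gives none. Rejecting them would favour these last two and could erase less common species from a small library.

1. Download several genomes per expected species. Extract gyrB and parE, cut them to the region between the primers, and label them by species and gene.
2. Trim vector and primer sequence from the inserts and search the whole reference set at once. Set acceptance thresholds from distances within and between species. Members of one species can be only 94–95% identical at gyrB, so 98% may be too strict.
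3. For each library, calculate abundance = (the species' gyrB clones + its parE clones) / (all gyrB and parE clones). Do not divide by two for species with both products. Adding the genes does not generally overstate them.
4. Work out the parE fraction of each species in each library. It should be broadly similar between treatments, although small clone counts will make it noisy. Recheck assignments if a common species differs sharply.
5. If students count lineages, keep the genes apart, since one strain can supply both kinds of insert.
6. Make a library from a known mixture, and compare genus totals with 16S profiles of the same extracts. The expected gene shares rest on limited evidence and may shift with your PCR conditions.

Present the results as semiquantitative. Even with both genes counted, Brochothrix and Leuconostoc may be underrepresented, and an unfamiliar genus could be missed altogether.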